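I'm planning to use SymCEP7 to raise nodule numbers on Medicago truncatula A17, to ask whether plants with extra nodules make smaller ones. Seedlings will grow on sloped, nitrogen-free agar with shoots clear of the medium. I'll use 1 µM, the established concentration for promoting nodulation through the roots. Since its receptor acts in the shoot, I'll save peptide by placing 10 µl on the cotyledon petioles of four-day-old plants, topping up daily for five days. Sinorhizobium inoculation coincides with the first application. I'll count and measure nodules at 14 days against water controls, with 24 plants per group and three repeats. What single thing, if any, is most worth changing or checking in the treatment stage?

Your delivery route makes sense, because CEP peptides normally travel in the xylem to the shoot receptor CRA2. Water controls match the wetting and handling, and daily applications should offset degradation. Each drop contains only 10 pmol, so the whole course supplies roughly a nanomole of nitrogen, negligible beside the seed's reserves. Keeping the shoots clear of the agar also limits direct exposure of the roots.

What doesn't automatically carry over is the concentration. When roots sit in 1 µM peptide, the shoot receives only what survives uptake, breakdown and dilution in the sap. A petiole drop bypasses much of that journey and concentrates as it dries. The cuticle will exclude some, but you could still expose the receptor to far more peptide while using less overall. My recollection, which I can't confirm, is that shoot-applied SymCEP7 works at nanomolar concentrations or below.

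An excess would be harmless if the response simply plateaued. However, peptide responses can weaken at high doses, leaving you without extra nodules to study. CEP signalling also influences root growth and nitrogen acquisition, and although I recall SymCEP7 having relatively mild effects on root architecture, that need not hold at a high shoot dose. If treated plants grow differently from controls, their nodules could be smaller for reasons unrelated to number. Three repeats of 24 plants would reproduce either problem without resolving it.

The risk most worth addressing is therefore that 1 µM is the wrong dose for petioles, though an actual overshoot is my inference. Before the main experiment, run one petiole dose series on your planned schedule, using water and tenfold steps from 0.1 nM to 1 µM, and adopt the lowest dose that clearly raises nodule number without appreciably changing root or shoot growth.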